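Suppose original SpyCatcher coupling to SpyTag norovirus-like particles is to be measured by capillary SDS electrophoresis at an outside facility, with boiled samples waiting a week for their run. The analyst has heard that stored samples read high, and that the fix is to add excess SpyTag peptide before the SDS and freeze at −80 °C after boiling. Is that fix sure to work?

No, both measures are untested, although they are the ones to try when storage is unavoidable. Prolonged storage of these denatured partners inflates apparent coupling, on the evidence of bench practice rather than published data.

Let C be the conjugate present at boiling, U the uncoupled tagged subunit, and L the amount that couples afterward. The true efficiency is C/(C + U). A capillary, like a gel, separates by size, so L joins the conjugate peak. In molar terms, the measured efficiency becomes (C + L)/(C + U), which is too high by L/(C + U).

One run cannot separate C from L, but two comparisons can expose L. Separately boiled partners, mixed afterward, have C = 0, so any conjugate in them is late. Fresh and stored aliquots of one reaction share C, so any increase is also late.

Prepare both samples at the facility using the proposed treatment, run half of each immediately, and run the rest after a week at −80 °C. Adopt the treatment only if the control stays conjugate-free and the reaction aliquots agree. Until then, boil samples at the instrument and inject them immediately.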